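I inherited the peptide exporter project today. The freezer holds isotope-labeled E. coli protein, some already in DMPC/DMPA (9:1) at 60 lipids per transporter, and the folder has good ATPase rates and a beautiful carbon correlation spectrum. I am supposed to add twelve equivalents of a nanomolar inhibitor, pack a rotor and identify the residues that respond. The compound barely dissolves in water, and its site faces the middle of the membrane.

Before using labeled material, I need to know whether twelve equivalents inhibit anything in these liposomes. My working prediction is a rate close to the control. The compound has to pass through the lipid, and short, saturated DMPC/DMPA can push the necessary dose some thirty times above that in POPE/POPG, perhaps by admitting it poorly. I could spend days recording an uninhibited protein. That factor is not well established across proteins, so I will measure the difference myself.

My priority is therefore two matched reconstitutions, one in the inherited mixture and one in POPE/POPG (4:1) to approximate the inner membrane, both at 60:1. I will assay ATPase activity at 1, 3, 12, 30, 100 and 300 equivalents. The last point stays, since the response might only begin above 100. Every tube gets an hour at room temperature beforehand, and each series is normalized to its own solvent control.

Could I keep the old lipids and just use the top dose? The maximum drug fraction in the membrane is R/(R + L), with R drugs and L lipids per protein. Twelve gives 12/72, or 17%. Three hundred gives 300/360, or 83%. With more drug than lipid, I could be looking at aggregates or a ruined bilayer. I would rather switch.

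If potency differs, I will hydrate protein-free vesicles of each kind with heavy water, at one drug per five lipids, and run proton magic-angle-spinning NOESY with 50 to 400 ms mixing. Fainter drug contacts with the chains would fit poor penetration without proving it, since motion changes intensities too. Nor will I know whether headgroups, chain length or saturation is responsible.

The rotor gets the mixture that responds at a low dose, at the ratio I verified. First I must confirm that basal activity and the fingerprint survive, and record a new drug-free reference. Otherwise I might map lipid-induced shifts as binding.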